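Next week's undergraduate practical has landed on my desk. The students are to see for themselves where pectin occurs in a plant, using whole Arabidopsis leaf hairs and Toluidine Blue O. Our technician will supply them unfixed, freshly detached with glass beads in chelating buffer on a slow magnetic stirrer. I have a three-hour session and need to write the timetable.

Ordinarily I would allow five minutes for staining, as for sections, but most gently stirred hairs would still be clear, and the class would wrongly conclude that they lack pectin. Vortexed hairs colour that fast, probably because injury lets dye in, whereas stirred ones need about an hour. So the students will begin by mixing 20 µL of rinsed suspension with 20 µL of 0.02% dye, then leave the closed tubes in the dark at room temperature for 60 minutes. I will rehearse this once and allow longer if many hairs stay pale.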